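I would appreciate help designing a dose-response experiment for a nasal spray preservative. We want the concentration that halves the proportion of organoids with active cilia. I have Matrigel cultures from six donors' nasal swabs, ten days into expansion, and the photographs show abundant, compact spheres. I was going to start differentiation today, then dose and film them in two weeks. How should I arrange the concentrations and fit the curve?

Your curve depends on strong baseline beating, so change today's feed. Nasal organoids generally lack the cavity that lung organoids have, and solid ones develop few visible motile cilia. Differentiating now could leave almost nothing to inhibit.

Open the lumens with four days in Advanced DMEM/F-12, adding only HEPES, GlutaMAX and penicillin/streptomycin stocks at 1% apiece and refreshing after two days. Hold back DAPT until day 4. Check then that cavities are larger and more common, and move to fully supplemented PneumaCult-ALI with heparin, hydrocortisone and 10 µM DAPT, replaced on alternate days. Evidence for this step is thin and inconsistent between labs, so check it against a few directly switched wells per donor. Its effect on beat frequency is unknown.

On day 14, confirm widespread beating, scoring every organoid. Apply vehicle or one of eight threefold dilutions, then rescore after a fixed exposure. Divide each well's beating fraction by its baseline, normalize to vehicle, and fit a logistic curve against log concentration for each donor. Read off where it crosses 50%.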